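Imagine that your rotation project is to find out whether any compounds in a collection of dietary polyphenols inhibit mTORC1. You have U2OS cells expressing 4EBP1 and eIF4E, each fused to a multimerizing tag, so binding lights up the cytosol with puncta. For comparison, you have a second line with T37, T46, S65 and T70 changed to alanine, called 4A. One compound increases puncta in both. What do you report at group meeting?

Report an artifact, and you may have thrown away a real inhibitor. You would be assuming that 4A is already fully on, yet it gains puncta even with Torin1. It therefore understates the maximum in fed cells and fails as a counter-screen. We infer that mTORC1 influences further sites. Since these have not been mapped, adding S83A is just a gamble.

So what do you build? The construct that matters most has every serine and threonine in 4EBP1 turned into alanine. That is your always-on control. You can also get constitutive puncta by putting alanines in place of RAIP, the docking motif at residues 13–16, although we know less about that version.

Next comes an always-off control, Y54A/L59A. It cannot bind eIF4E properly, so it should reveal clumping you would miss in cells already full of puncta. Aspartates at the major sites are a poorer choice, because they respond slightly when highly expressed. Then ask whether all that mutagenesis forces clustering. Leave the four major sites intact, mutate the other serines and threonines, and look for a normal response.

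Now treat each line with vehicle or 50 nM Torin1 for about 12 hours. Settle the exposure using wild type, remembering that the half-time here is around two hours and that 293T cells are less sensitive. Induce a range of expression and compare equally bright cells. Count about 50 cells in each of three replicates, calling those above ten puncta positive, background permitting. Inhibited wild type should reach roughly 70–90%. Your always-on line must be just as high untreated as treated.

Include 4A as well. The evidence covers one cytosolic design, and laboratories disagree, so measure its response yourself.

Finally, blot endogenous phospho-S6K and phospho-4EBP1 after polyphenol treatment, because phosphatases also shape these images. And don't dismiss a compound for sluggish washout. Even after amino acid refeeding, most punctate cells stay punctate for hours.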